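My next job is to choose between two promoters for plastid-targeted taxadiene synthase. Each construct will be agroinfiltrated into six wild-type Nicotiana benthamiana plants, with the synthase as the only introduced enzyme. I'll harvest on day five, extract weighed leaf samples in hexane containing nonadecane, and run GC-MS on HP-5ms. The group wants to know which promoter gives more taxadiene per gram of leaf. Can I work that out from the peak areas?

The synthase is the only enzyme being added in either arm, and that settles how I read these chromatograms. Taxadiene areas from N. benthamiana become misleading when HMG-CoA reductase is overexpressed, especially in its truncated form. That treatment raises a host compound which runs almost on top of taxadiene on HP-5ms and shares its main ions. Neither of my constructs supplies the reductase. With transient synthase alone, the peak gives a matching taxadiene spectrum, so ordinary integration is appropriate.

The work is therefore a straightforward promoter comparison. I'll bring both Agrobacterium suspensions to the same density, use leaves of the same age, and alternate the two groups in the injection order. For each extract, I'll divide the taxadiene area by the nonadecane area, multiply by the amount of nonadecane added, and divide by leaf mass. That gives yield in nonadecane equivalents per gram, which is enough for ranking.

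I'll treat each plant as one replicate, report the ratio of the group means with a confidence interval, and choose the promoter on that basis.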